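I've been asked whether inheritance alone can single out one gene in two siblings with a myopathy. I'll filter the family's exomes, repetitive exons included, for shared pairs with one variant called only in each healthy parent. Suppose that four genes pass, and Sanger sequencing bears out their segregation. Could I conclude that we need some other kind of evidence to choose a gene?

I'd be drawing a conclusion from the survivors of a rigid screen, and those undercount the truth whenever real cases can lack the required mark. Here the mark is a parental call, which software can miss beside a repeat. A fifth gene, even the causal one, could be lost that way. If I were naming the cause, I'd start from everything the siblings share and examine the parents' reads for unassigned variants.

But I'm only asking whether more than one gene fits the inheritance. Four confirmed genes would settle that. Recovering missed pairs could raise the count to five or six, and could never lower it to one.

I'll run the ordinary filter. If four genes hold up, I'll report that at least four fit, and that segregation in this family can't choose among them.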